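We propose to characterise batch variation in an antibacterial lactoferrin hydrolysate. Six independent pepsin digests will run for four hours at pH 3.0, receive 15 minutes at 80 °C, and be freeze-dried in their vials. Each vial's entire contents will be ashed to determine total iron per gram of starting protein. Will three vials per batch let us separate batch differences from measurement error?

Reviewer's comment: A hot step ahead of a measurement raises the possibility that delicate structures are destroyed while the bulk persists. Indeed, heat-stopped lactoferrin digests can be around twentyfold less antibacterial than those stopped at pH 8.0. Lactoferricin's heat resistance does not prevent this, possibly because other components carry the activity.

Such damage matters only if the readout depends on those structures. These samples may well lose potency, but heating at 80 °C neither creates nor removes iron. Even aggregated material stays in the vial and is ashed with the rest.

Keep the heat stop as written. Three vials from each of six batches is a reasonable starting design. Use a one-way analysis of variance to estimate the variation within and between batches, and report both for total iron.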